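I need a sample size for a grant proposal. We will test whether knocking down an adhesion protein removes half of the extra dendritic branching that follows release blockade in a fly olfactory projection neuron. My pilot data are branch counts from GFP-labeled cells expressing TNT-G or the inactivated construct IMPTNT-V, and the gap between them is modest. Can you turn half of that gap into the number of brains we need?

Branch counts from IMPTNT-V neurons are not necessarily normal counts. The construct can nudge branching and may keep some toxin activity, so your pilot gap could be only part of the overgrowth you hope to halve.

First, rerun the pilot with driver-plus-GFP flies as a third group, keeping the background constant. Call their mean R, the IMPTNT-V mean I, and the TNT-G mean T. Estimate T − R, I − R and T − I with confidence intervals. Your current gap equals (T − R) − (I − R), so any drift of the control toward the toxin has been subtracted from it.

Next, set the target difference to d = (T − R)/2. For a two-sided comparison of two means at 5% significance and 80% power, budget roughly 16s²/d² brains per group, where s is the standard deviation. Repeat this across the interval for T − R. Because d is squared, missing a quarter of the overgrowth would inflate your request by nearly 80%.

Do not assume that fraction, though. The control's effect is sparsely documented and must be measured in your cell.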